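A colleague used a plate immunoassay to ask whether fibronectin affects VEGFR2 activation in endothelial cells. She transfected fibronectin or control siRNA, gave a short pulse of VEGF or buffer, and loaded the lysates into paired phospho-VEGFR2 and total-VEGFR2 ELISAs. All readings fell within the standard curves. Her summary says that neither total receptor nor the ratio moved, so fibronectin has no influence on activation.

The plates support only the statement that net phosphorylation is unchanged. An ELISA of lysate counts endosomal and plasma membrane VEGFR2 alike, whereas added VEGF meets the receptor at the surface. Removing a matrix protein can redistribute receptor without altering its total, and an opposite change in activation could leave the ratio flat.

She should repeat the assay with sister wells that receive no VEGF, because stimulation draws receptor inward. After treating those intact cells with a biotin reagent that cannot cross membranes, she should quench, lyse, recover the tagged proteins with streptavidin, and quantify VEGFR2 against a surface control unaffected by the knockdown. Cytosolic proteins should be absent from this fraction.

Within each run, she should scale the surface value, total receptor and buffer-subtracted phospho/total ratio to control siRNA. Phosphorylation per surface receptor is then ratio × total / surface. Her summary needs the original ratio, the surface value and this index.

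The correction has been little tested across receptors. If her surface fractions prove equal, it will leave her answer as it was.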